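**Present but unrecognised**

Recognition depends on particular features, and a target that lacks them is easily reported as absent.

Genome annotation supplies one example. Some methane-oxidising archaea carry two copies of a key gene, but one may be cut short where a piece of assembled sequence ends. The software passes over the remnant, which turns up when the raw DNA is searched.

Protein blotting supplies another, of unknown mechanism. Antibodies to one HIV envelope subunit can detect it alone yet fail to detect it within its parent protein. A band that is probably the parent gets misidentified. In each case, the inventory omits an unexpected form.

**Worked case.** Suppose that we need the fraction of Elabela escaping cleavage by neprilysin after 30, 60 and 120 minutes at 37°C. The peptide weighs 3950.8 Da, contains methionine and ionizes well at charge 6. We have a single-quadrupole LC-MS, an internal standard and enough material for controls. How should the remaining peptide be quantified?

Looking only for the starting mass would repeat both omissions. The counterpart of the gene remnant and the unstained parent is oxidized Elabela, which can make up almost half the peptide by two hours. Leaving it out would make a resistant peptide appear unstable.

The measurement must cover all full-length chains, oxidized or otherwise. Begin with full scans of the earliest and latest samples, looking for fragments and for ions at m/z 659.5, 662.1 and 664.8. Cleavage inside Elabela's disulfide loop adds 18 Da and can mimic oxygen's 16, so reduce any doubtful sample: only the cleaved chain splits. Record each full-length form in every aliquot, since a control lacking the enzyme preparation may oxidize differently. Finally, add their areas, normalize to the internal standard, and express the result as a percentage of time zero.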